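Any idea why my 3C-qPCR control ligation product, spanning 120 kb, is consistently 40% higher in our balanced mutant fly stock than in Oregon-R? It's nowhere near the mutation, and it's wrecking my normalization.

My best bet is the balancer. Its inversions rearrange the chromosome and disturb homolog pairing far from your mutation. Since 3C counts ligations both within and between homologs, your control may really differ. Unpaired chromatin may also fold more freely and make relatively more contacts at this range, although for one junction opposite a balancer the direction is hard to predict.

- Check whether the control lies on the balanced chromosome, particularly near or across a known breakpoint. If so, move it to another chromosome.
- Strain differences come next. A restriction site polymorphism, primer mismatch in Oregon-R or copy-number difference could give 40%, which is only half a cycle. Sequence the primer and restriction sites, compare both ends by genomic qPCR, and redesign if needed.
- Digestion or ligation may differ between stocks, especially if stage, sex or tissue differs. Suspect this if unrelated junctions also shift. Match the material and aim for similar digestion, above 80%.

The cleanest test is to cross the stock to Oregon-R and compare balancer/+ with mutant/+ siblings. If the increase follows the balancer, run your experiment on animals without it, using a fluorescent balancer to sort embryos or larvae. If it has to stay, put the same balancer in your controls.

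Meanwhile, you may be able to rescue your existing templates by normalizing to the geometric mean of three control junctions spanning about 10–30 kb on a chromosome with no balancer, after checking that they are stable relative to DNA input.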